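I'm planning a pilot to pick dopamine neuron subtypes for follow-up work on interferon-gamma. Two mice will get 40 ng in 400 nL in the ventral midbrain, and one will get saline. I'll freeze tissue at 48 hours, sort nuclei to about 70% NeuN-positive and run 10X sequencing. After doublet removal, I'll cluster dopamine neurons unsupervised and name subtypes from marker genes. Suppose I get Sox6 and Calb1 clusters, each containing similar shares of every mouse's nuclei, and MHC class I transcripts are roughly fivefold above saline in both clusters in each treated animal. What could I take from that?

You could take it that both Sox6 and Calb1 dopamine neurons raise MHC class I transcripts after interferon-gamma, to a broadly similar degree at 48 hours. Both are reasonable candidates for follow-up, and this readout gives no reason to favour either.

With unsupervised clustering, a strong interferon response can split cells by treatment and pass for a subtype. That would produce a cluster drawn mostly from the treated animals. Yours carry established subtype markers and hold similar shares of every mouse's nuclei, including the saline control's, so you are comparing like with like. The 70% NeuN-positive sort is also adequate, since you identify dopamine nuclei by their own transcripts.

A fivefold rise appearing in both treated mice is enough to guide a pilot decision. With one control animal, the size is approximate, and a modest difference between subtypes could be missed. I would carry both forward and add mice to each arm, treating the animal as the unit of replication.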